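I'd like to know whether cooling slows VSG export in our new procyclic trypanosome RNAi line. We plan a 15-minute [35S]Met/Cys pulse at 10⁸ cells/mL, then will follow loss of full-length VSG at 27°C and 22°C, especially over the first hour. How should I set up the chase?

Your measurement needs labeling to end at a known moment. A process that has been turned down often runs on enough to matter. Software set to remove the variation speakers hear in their own vowels can leave much of it, probably through tracking and filtering errors.

The customary chase, dilution into complete medium, can fall short too. Some VSG-expressing procyclic RNAi lines keep incorporating label for up to 30 minutes, which masks precursor loss and makes export look slow.

Pilot both temperatures with and without cycloheximide, trying 10–100 µg/mL and sampling cells and medium at 0, 5, 10, 20 and 30 minutes. Unless full-length plus released VSG stays flat without drug, start every chase with nine volumes of medium already containing the lowest dose that stops incorporation.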